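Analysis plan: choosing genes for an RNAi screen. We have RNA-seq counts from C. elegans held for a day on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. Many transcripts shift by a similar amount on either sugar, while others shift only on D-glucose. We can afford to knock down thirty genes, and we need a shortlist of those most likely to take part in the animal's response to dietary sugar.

A shortlist that discarded the shared changes as osmotic could lose real glucose targets. L-glucose controls for metabolism, but it retains glucose's reactivity and can reproduce a glucose response. We will therefore mark those genes as unresolved and repeat all three conditions alongside 40 mM sorbitol before ranking. For each gene, we will estimate each glucose's difference from sorbitol, with confidence intervals. Genes moved alike by all three solutes will be classed as probably osmotic. Genes that respond more to both glucoses than to sorbitol will remain candidates, together with those specific to D-glucose.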